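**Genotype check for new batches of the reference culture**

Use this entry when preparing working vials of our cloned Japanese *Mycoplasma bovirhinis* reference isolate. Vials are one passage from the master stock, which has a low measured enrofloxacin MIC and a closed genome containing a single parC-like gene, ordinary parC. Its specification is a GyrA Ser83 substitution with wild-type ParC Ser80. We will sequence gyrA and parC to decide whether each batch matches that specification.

A Sanger trace is produced from whatever template the primers amplify, and it says nothing about related genes left unamplified. This matters in most Japanese field isolates of this species, which carry the divergent homolog parC′ and often have a Ser80 change only there. The closed genome of this reference contains ordinary parC alone, and the vials come directly from that clone. Its low MIC is also a measured value. The usual two reactions therefore answer the question.

1. **Grow a sample of the batch to log phase and extract DNA.** Sampling the batch itself ties the result to the vials that will be issued.
2. **Prepare one gyrA reaction and one parC reaction.** Use a specific primer pair for each resistance-determining region so that each trace represents one locus.
3. **Include PG43T DNA and a water control.** The first shows that amplification works, and the second reveals contaminated reagents.
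4. **Amplify with PrimeSTAR GXL.** Use 35 cycles of 98°C for 10 s, 60°C for 15 s and 68°C for 60 s/kb. Both targets work with this program and can share a block.
5. **Purify the products and sequence with the same primers.** Purification removes leftover primers and nucleotides that would interfere with the reads.
6. **Read GyrA Ser83 and ParC Ser80.** These names follow *E. coli* numbering, so look at residues 141 and 87, respectively, when aligning to the type strain.
7. **Compare both reads with the master genome.** The master sequence defines the specification, including which amino acid replaces the GyrA serine.

When the reads show the specified GyrA substitution and serine at ParC 80, record the batch as a matching GyrA single mutant and release the vials.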